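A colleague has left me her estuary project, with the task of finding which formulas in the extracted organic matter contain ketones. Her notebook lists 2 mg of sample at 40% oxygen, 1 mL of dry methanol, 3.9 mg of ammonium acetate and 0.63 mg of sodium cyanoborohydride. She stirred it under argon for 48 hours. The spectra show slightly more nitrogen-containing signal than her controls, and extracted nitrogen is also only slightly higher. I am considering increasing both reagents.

Before ordering anything, I should convert her weights into equivalents. Faint labeling in natural organic matter can come from an overdose, which becomes a concern at several tens of equivalents of ammonium per sample oxygen with the hydride scaled to match. If she had been working there, adding more could make things worse.

Her sample contained 2 × 0.40 ÷ 16, or 0.05 mmol, of oxygen. She added about 0.05 mmol of ammonium acetate and 0.01 mmol of cyanoborohydride. That is just one equivalent and 0.2 equivalent, a tenth of the normal starting dose. There was no large excess in this vial, so the straightforward reading holds: she used too little.

I will increase the amounts to 38.5 mg and 6.3 mg, keep the 48 hours, and carry fresh reagent-free controls through the procedure. The acidification stays in the fume hood because of hydrogen cyanide. I expect clearly stronger labeling, and I will then search for the 1.0316 Da shifts in the normal way and report an approximate lower bound.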